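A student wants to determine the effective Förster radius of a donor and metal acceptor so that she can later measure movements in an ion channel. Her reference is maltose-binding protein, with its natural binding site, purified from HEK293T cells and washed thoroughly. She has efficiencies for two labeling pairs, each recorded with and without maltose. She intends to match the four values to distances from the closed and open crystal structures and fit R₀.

**1. What must she check before fitting?**

She must see the protein switch. Maltose should saturably increase efficiency for a pair that shortens and decrease it for one that lengthens, by roughly the expected amounts. MBP from these cells may already be shut around a host ligand. Maltose's micromolar affinity says nothing about how easily another molecule washes away. The explanation rests on sparse evidence, so her own maltose response is the test.

**2. How would skipping this affect the channel work?**

She would fit R₀ = r[E/(1 − E)]^(1/6) using open distances and closed efficiencies. If she assigned 20 Å to a pair really 14 Å apart, that point would overestimate R₀ by about 40%. A pair that lengthens on closure would bias it downward. Any remaining bias would scale every channel distance.

**3. What should she do if neither pair responds?**

She should remake both with W340A, which weakens the pocket, and titrate them. With Kd near 280 µM, [L]/(Kd + [L]) reaches 97% at 10 mM maltose. Once switching is confirmed, she can fit buffer as open and 10 mM as closed.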